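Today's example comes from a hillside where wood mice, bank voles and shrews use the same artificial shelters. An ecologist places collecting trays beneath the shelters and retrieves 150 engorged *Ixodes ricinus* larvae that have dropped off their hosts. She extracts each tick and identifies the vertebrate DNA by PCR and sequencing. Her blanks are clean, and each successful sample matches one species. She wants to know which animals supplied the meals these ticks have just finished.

Can she simply match each sequence to the latest meal? Ask yourselves how many meals the tick has had. With a questing adult, the answer is two, and we would have to hold back. Larval host DNA can come through both molts and show up about as often as nymphal host DNA, so one host could belong to either meal, and two could both be real. That warning rests on modest evidence, and laboratories differ. You would check it by changing the blood source between stages and testing the resulting adults.

Now look at what is in her trays. These are larvae, and they have just taken the first meal of their lives. No earlier host exists whose DNA could linger. The straightforward reading is therefore correct, and the species she detects is the one that fed the larva.

She counts each host once per tick, divides each species' detections by the total, and reports shares of detected larval meals for those shelters. She also states how many samples failed, and her analysis is complete.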